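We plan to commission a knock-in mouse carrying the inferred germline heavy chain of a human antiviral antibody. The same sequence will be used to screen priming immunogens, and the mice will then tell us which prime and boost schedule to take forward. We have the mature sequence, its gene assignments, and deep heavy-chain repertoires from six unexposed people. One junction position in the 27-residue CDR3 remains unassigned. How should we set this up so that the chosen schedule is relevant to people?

Fill the open position with the residue most common in matching loops from your unexposed donors, and do so before ordering the mouse. Every schedule comparison will inherit that choice.

The reasoning starts with recombination. Gene ends are trimmed, nucleotides are added, and the segments are joined independently in each developing B cell. Your mature antibody descends from one such event, while the D gene shows the sequence before joining. Neither tells you what most comparable events produce. A third residue is known to lead at position 100p in PG9-like, 30-residue human loops, which makes it worth checking yours.

To estimate the distribution, first define comparable loops. Revert the clearly templated D and J residues, and form an amino acid pattern from the D motif to the CDR3 end. Fix the spacing and anchor the end so that positions correspond. Admit germline or mature residues at mutated D sites. Use a wildcard at the open position, since specifying it would predetermine the answer. Search 27-residue loops with any V-D junction. The assumed step is that these matches represent the cells you need to prime.

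Such precursors can fall below one per million sequences. When matches are few, check that adjacent lengths prefer similar residues before trying to pool them.

Next, because clonal expansion copies a single event, count each clonotype once per donor. With n(a) as the summed count for residue a, and N as the total for all residues:

f(a) = n(a) / N.

The largest f identifies the residue shared by the most matches. Require recurrence across donors and clonotypes, recalculate without each donor, and call sparse or nearly equal counts uncertain.

This argument supplies a workable sequence without demonstrating better immunogens. It also covers just one of many variable positions. Build the mouse with the leading residue, and compare schedules using primes confirmed to bind diverse natural precursors.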